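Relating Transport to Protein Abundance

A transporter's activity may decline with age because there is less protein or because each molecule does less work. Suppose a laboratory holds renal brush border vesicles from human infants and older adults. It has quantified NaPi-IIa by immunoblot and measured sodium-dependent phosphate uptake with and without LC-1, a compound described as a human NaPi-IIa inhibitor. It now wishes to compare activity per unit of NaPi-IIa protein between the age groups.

The numerator and denominator of this ratio must describe the same protein. LC-1-sensitive uptake fails that requirement, because the compound inhibits all three SLC34 transporters. NaPi-IIb and NaPi-IIc together carry about 20–40% of uptake in human vesicles, and crediting their work to NaPi-IIa could create or conceal an age effect.

The correct numerator comes from a selective inhibitor such as BAY-767. Divide each preparation among vehicle, BAY-767 and LC-1, choosing concentrations by titration in the vesicles themselves. Measure uptake during the linear phase, and subtract each treatment's value in KCl from its value in NaCl. Call the results V, S and P, respectively.

NaPi-IIa activity is V − S. Divide this by the same donor's NaPi-IIa abundance, then compare ages within each sex. Report S − P as NaPi-IIb/c activity and P as non-SLC34 activity, so that changes in those routes remain visible.

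Expect NaPi-IIa to carry roughly 60% of uptake in infants and 40% in older adults. These figures rest on few kidneys, so each donor's share must be measured directly.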